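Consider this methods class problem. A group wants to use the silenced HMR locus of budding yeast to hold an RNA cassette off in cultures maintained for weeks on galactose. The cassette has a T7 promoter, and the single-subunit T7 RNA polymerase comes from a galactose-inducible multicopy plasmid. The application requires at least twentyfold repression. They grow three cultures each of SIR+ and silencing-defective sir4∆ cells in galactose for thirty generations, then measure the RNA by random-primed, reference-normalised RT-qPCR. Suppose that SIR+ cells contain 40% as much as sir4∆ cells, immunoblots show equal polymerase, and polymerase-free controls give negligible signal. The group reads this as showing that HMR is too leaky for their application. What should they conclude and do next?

Forty percent remaining means 2.5-fold repression, and the application allows at most five percent. I would need an eightfold distortion to overturn the group's reading, so I want to see whether anything here could supply one.

Random priming copies RNA from either strand, and qPCR also amplifies contaminating DNA. Either could put a floor under both measurements and compress the ratio. But DNA and transcripts made by host polymerases would also appear without T7 polymerase, and those controls are negligible. The signal depends on the intended enzyme.

What else does deleting SIR4 do? It derepresses the silent mating information, which can change cell type, and it releases silencing at telomeres. That might alter plasmid burden or galactose induction, but polymerase levels are equal. It might shift the reference RNA somewhat, though I see no reason for an ordinary reference to move eightfold. Nor is this likely to be RNA left over from before the experiment, since thirty generations would dilute it away.

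The polymerase itself gives me more pause. An abundant, processive enzyme could catch the promoter whenever chromatin opens, and its passage might disrupt silencing. It might also saturate the open promoter, making repression look smaller than it would with less enzyme. Galactose could affect silencing as well. Yet the application uses this same polymerase supply and carbon source for weeks. These would be explanations of a real leak, and they would leave the practical result standing.

Finally, the average could hide a mixture of silent and fully active cells. That matters for mechanism, but the requirement is to hold the cassette off in a culture, and the culture is what they measured. I have no good reason to expect further weeks to improve matters eightfold.

I am confident that the group is right for this configuration, though the result says little about HMR with other promoters. They should accept that it is too leaky and move on to a different off switch, most directly by controlling the polymerase with a tight promoter independent of galactose.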